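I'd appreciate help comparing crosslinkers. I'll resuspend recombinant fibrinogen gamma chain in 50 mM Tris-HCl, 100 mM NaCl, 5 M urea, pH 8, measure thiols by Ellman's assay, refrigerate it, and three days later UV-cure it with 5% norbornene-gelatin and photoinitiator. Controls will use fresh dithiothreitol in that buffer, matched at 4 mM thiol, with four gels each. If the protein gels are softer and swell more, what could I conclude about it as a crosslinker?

Your comparison depends on the protein still supplying 4 mM thiol when you cure it. At pH 8, unfolded in urea and without a chelator, its cysteines are exposed to metal-catalysed air oxidation, which refrigeration only slows. Dissolved oxygen, roughly 0.3 mM, could consume about 1 mM thiol, and the headspace supplies more. Losing a quarter or more over three days is plausible, while your fresh DTT loses almost nothing.

That is enough to matter, since thiol is probably the limiting partner in 5% norbornene-gelatin. Disulfides are poor substitutes in this reaction, and they can also tie the protein into loops and aggregates. Urea-derived cyanate could block thiols too, but it forms slowly in cold, fresh buffer and should be minor.

Softer, more swollen gels would therefore show that the stored preparation made a looser network, but you couldn't conclude that the gamma chain is intrinsically a poorer crosslinker. Thiol loss alone predicts the same result. Resuspend the protein and run Ellman's assay immediately before curing, then match DTT to that value. If you must store it, use degassed buffer with EDTA under inert gas and remeasure on the day. A difference that persists would then reflect the protein itself.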